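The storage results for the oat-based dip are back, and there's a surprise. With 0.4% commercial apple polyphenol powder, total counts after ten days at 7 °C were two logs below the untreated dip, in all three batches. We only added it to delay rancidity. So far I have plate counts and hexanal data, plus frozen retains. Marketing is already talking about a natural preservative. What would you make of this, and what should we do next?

Two logs in all three batches is probably a real effect, and apple polyphenols can inhibit bacteria. It is large for 0.4% in a food, though, where proteins and starch bind polyphenols, so I wouldn't credit them yet.

My first suspect is pH, since apple powders can carry malic acid and a small drop can slow growth considerably at 7 °C. A commercial extract may also contain acid added to keep its polyphenols stable, though your dip could buffer much of it. Measure treated and untreated retains today, and ask the supplier for the full composition, including added acids, carriers and preservatives. Also rule out extract carrying over and suppressing colonies on the plates. That is unlikely if you counted high dilutions, and spiking both dips with a known inoculum and plating immediately will show whether recovery is equal.

Next, run a fresh trial with untreated dip, untreated dip acidified to the treated pH, and the powder at 0.2, 0.4 and 0.6%. Use three batches, ideally with a second powder lot, and sample on days 0, 3, 7, 10 and 14, continuing past your intended shelf life. Follow pH, total counts, lactic acid bacteria, yeasts and moulds, and check fresh samples for astringency and browning. If the acidified control does equally well, a cheaper acid will do the antimicrobial job. If the powder beats it and the effect rises with dose, you have something worth developing. Keep the retains for chemistry, as freezing distorts counts.

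Lower total counts don't establish safety, and suppressing spoilage organisms can leave a dip tasting fine while pathogens grow. Before extending shelf life or removing another hurdle, commission a challenge test with Listeria monocytogenes, and ask the lab about cold-growing Bacillus cereus, plus Clostridium botulinum if the pack is low in oxygen and the pH is above about 5.

I'd tell marketing that it is a promising spoilage result, with no claim yet. Get regulatory advice now, because using an extract for preservation, or even against rancidity, can make it an additive needing authorisation, particularly in the UK and EU.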